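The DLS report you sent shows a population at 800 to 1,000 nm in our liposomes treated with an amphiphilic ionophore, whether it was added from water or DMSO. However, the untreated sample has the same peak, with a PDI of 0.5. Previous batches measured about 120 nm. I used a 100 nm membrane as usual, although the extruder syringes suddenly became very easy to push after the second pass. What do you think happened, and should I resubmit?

The extruder membrane most likely tore on the second pass, and yes, you should resubmit after extruding again. A sudden loss of resistance is typical of a tear, and the rest of your passes would have left large, multilamellar vesicles intact. A shifted membrane or badly seated O-ring could do the same by letting the sample bypass the pores.

Because the untreated sample has the same peak, it isn't evidence of an effect from the ionophore or solvent. With a PDI of 0.5, the reported size is also only approximate.

You can reuse the untreated suspension if it is only a few days old and has been refrigerated. Otherwise, start with a fresh film.

- Inspect the O-rings, fit a new membrane and filter supports, and pass buffer through to check for leaks.
- Freeze and thaw the suspension five times, then extrude at least 10 °C above the lipid's transition temperature. Room temperature is fine for POPC.
- Make 21 slow passes, finishing in the opposite syringe so that unextruded material stays behind. Resistance should ease gradually. If it drops abruptly, replace the membrane and restart the count.
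- If the first passes need real force, dilute to around 10 mg/mL or less, or go through a 400 nm membrane first.

Have the untreated sample measured before using more ionophore. You're looking for a single peak near your usual 120 nm, with a PDI around 0.1. If it is still large despite normal resistance throughout, suspect aggregation and remake it with fresh lipid and buffer, checking for stray divalent cations if your lipids are anionic.

Once it passes, split that batch into untreated, DMSO only, ionophore from water and ionophore from DMSO, with matched incubation times. Include ionophore in buffer without lipid, since an amphiphile can form particles of its own. Any transport measurements on the faulty batch need repeating too, as vesicle size and lamellarity affect the rates.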